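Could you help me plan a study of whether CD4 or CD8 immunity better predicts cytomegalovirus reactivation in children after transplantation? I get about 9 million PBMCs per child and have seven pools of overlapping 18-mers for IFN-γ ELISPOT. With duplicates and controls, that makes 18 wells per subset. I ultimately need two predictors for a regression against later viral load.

Your counts arise from cells recognizing presented peptide, and CD8 cells apparently present it among themselves. Splitting samples for two depletions therefore wastes half your wells. Separate once with anti-CD8 Dynabeads and resuspend each fraction in 1.8 ml, plating 100 µl per well. Give CD8 cells, beads attached, 3.3 µg/ml per peptide. Give the unbound CD4 fraction 0.33 µg/ml. Bead-selecting CD4 cells or using the higher dose may cut their counts threefold, distorting that predictor. Evidence there is thin, so titrate in known responders before collecting regression data.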